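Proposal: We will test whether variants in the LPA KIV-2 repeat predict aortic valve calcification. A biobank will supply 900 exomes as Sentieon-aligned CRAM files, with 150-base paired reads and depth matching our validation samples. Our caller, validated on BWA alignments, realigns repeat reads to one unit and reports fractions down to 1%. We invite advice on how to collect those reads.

Review: Depth is the usual objection to calling at 1%, but yours matches the validation. I am more interested in the fact that someone else's procedure will have sorted the material before yours begins. A later step can rearrange what it receives, but cannot retrieve what the sorting sent elsewhere, and it treats whatever slipped in as genuine.

Here the biobank's alignment divides reads between KIV-2 and its nearly identical neighbours. Lost reads can hide real variants, and intruders create false ones, so a true association with calcification could be blurred.

Realigning to one unit does not erase that division, and your validated accuracy cannot be assumed, even though Sentieon reimplements BWA-MEM. Please budget for obtaining raw reads, or for grouping each entire file by read name and converting it to paired FASTQ. Remap everything to the whole genome with your validated BWA version, options and reference, and only then extract the repeat.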